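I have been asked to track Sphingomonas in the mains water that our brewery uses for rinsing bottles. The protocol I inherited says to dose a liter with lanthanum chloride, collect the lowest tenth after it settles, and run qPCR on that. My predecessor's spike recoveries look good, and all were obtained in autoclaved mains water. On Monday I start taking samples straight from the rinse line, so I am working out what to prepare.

Those recoveries may not carry over, because without autoclaving, lanthanum alone can leave bacteria entirely unconcentrated, probably for lack of alkalinity. Moving the pH between 7 and 9 won't rescue it. I'll dissolve sodium bicarbonate to 20 mM (1.68 g per liter) first, then add lanthanum chloride to 0.2 mM. The gain varies by species, so I'll spike Sphingomonas into fresh line water, with and without bicarbonate, and assay both layers. If my retained tenth holds only about 10% of the target, I have concentrated nothing. I want over 60%.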